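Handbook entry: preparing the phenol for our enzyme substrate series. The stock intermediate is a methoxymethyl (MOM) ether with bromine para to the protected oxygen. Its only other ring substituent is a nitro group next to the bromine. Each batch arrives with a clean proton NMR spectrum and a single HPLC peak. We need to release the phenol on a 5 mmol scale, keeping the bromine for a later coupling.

Use ordinary methanolic HCl.

1. Confirm the substituents. HCl can remove bromine or replace it with chlorine on very electron-rich rings, especially with bromine para to hydroxyl and ortho to an amino group. Those call for HBr from acetyl bromide in methanol. Here the neighbor is nitro, which disfavors the ring protonation thought to start that exchange.
2. Stir with HCl in methanol at room temperature, following by TLC to establish when cleavage is complete.
3. Evaporate to remove solvent and acid, then confirm identity and purity as usual.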